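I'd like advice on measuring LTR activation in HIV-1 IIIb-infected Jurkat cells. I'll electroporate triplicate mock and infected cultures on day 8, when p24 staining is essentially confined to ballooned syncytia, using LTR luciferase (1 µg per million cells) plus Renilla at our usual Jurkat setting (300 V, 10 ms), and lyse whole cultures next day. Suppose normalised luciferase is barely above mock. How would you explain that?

The reporter can respond only if plasmid reaches a surviving cell that contains Tat. On day 8, those cells are essentially all syncytia, so the question is what each step does to them.

Besides delivering DNA, the pulse imposes a membrane voltage of about 1.5 times field strength times cell radius. Assuming a 4 mm cuvette, 300 V gives 750 V/cm. A Jurkat cell of 6 µm radius experiences roughly 0.7 V, suitable for reversible poration. A syncytium of 25 to 50 µm radius would nominally experience 3 to 6 V, making irreversible damage likely. Pelleting, resuspension and pipetting will rupture more of these fragile cells. The loss therefore falls on nearly the whole Tat-containing population.

Renilla normalisation conceals this, because surviving uninfected cells express both plasmids and give a respectable signal with a basal ratio. Lysing the whole culture cannot recover signal from cells that died before expressing it. Released Tat or fresh infection could activate some survivors overnight, but probably only slightly. Tat might also raise Renilla expression, though hardly enough to cancel a transactivation that is normally tens of fold.

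The likeliest explanation is that electroporation destroyed the syncytia and the assay measured bystanders, so the result says little about LTR activity in infected cells. Counting viable p24-positive syncytia before and a few hours after pulsed and unpulsed handling would confirm this, while Tat cotransfection would verify the reporter. The better design uses a stable LTR-luciferase Jurkat line, or introduces the reporter before infection and reads it within two to three days.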